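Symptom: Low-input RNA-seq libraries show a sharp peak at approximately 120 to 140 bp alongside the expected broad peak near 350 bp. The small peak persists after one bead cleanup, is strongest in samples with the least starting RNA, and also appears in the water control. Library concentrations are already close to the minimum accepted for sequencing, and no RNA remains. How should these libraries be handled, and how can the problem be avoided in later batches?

The small peak is almost certainly adapter dimer, which clusters efficiently and wastes reads. Since individual cleanups risk losing too much, pool the indexed libraries, balancing them on the 350 bp peak and omitting the water control.

Keep some in reserve, clean the pool with 0.8x beads, and elute in 15 to 20 µL. Recheck the trace, aiming for under 1% dimer. If it persists, gel select about 200 to 600 bp. If yield falls short, add three or four PCR cycles after dimer removal, or accept some dimer and sequence deeper.

For later batches, titrate the adapter down, starting with the kit's low-input dilution, add it separately from the ligation mix, and clean up twice before PCR. For consistently tiny inputs, switch to template switching with tagmentation.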